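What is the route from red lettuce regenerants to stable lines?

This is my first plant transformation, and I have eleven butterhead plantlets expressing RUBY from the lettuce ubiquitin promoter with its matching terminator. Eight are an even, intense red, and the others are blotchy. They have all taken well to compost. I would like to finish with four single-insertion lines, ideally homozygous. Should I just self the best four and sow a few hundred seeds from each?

You probably won't have a few hundred to sow. Intensely red plants with that construct tend to give between zero and fifty selfed seeds, even when they thrive and their pollen looks yellow. They behave as though male sterile, so the most useful thing you can do is provide wild-type pollen.

1. Decide whether you need strong color. If RUBY is just a marker, the Arabidopsis ubiquitin 10 promoter plus pea RBCS terminator gives pink plants that nearly always set seed. Don't substitute 35S, which is prone to silencing in lettuce.

2. Keep all eleven. You want at least double your target number of lines, and more to allow for multiple insertions. Blotchy plants are usually fertile and can produce evenly red offspring.

3. Start successive wild-type sowings now. Beginning with the very first flowers, transfer their pollen to the red plants' stigmas. Tag these heads and gather them roughly two weeks later, leaving the others to self.

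4. Count plump seeds before requesting greenhouse space. A few dozen per line is a reasonable hope, even with crossing.

5. Score each family separately. For k unlinked insertions, the colored share should be 1 − (1/2)^k in crosses and 1 − (1/4)^k in selfs. Around 40–50 crossed seedlings will usually separate one locus, with half colored, from two, with three quarters. Include pink seedlings among the carriers, note blotchy ones separately as likely silencing, and genotype the greens if there is a surplus.

6. Test red selfed offspring for homozygosity by growing their progeny. If a single insertion is harmless, the probability of having no homozygote among n such plants is (2/3)^n, below 1% at twelve. You may never recover one with this construct, in which case keep the line hemizygous by crossing.

This advice rests on few plants and cultivars. Deep red crisphead plants may not even survive transplanting, so check survival and seed set whenever you change variety.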